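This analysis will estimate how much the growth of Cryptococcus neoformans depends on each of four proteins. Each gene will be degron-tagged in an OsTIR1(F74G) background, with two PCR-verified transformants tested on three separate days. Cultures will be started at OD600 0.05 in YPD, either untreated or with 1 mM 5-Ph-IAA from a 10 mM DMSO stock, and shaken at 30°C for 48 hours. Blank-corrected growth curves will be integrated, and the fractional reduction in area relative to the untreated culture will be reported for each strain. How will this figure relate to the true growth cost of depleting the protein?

As designed, the figure will generally overstate the cost of depletion, and it may be large even for a protein the cells do not need. Reaching 1 mM from a 10 mM stock puts 10% DMSO in the treated cultures, while the untreated cultures receive none. That much solvent will by itself severely slow or stop the growth of C. neoformans. The 5-Ph-IAA may add toxicity of its own, since 1 mM is roughly a thousand times the micromolar or lower doses for which the F74G receptor was designed.

The reduction in area will therefore combine solvent inhibition, any compound toxicity and the actual effect of losing the protein. All four strains could look strongly dependent on their targets, with real differences compressed because little growth remains to be lost. Both transformants will reproduce this on all three days, so agreement will offer no reassurance.

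The dose will instead be lowered to about 1 µM, which is 0.01% DMSO from the same stock, and titrated upward only if target depletion is incomplete. Control cultures will receive matched DMSO, and the untagged OsTIR1(F74G) parent will be grown with and without the compound. Once the parent is unaffected and loss of each protein is confirmed, the fractional reduction relative to the vehicle control can be read as the growth cost of depletion.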